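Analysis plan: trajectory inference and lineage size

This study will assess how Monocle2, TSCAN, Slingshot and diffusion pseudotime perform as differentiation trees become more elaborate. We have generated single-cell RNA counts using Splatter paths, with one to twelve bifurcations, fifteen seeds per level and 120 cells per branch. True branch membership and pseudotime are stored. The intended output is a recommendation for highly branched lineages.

Tree fidelity will be established before any ranking. Splatter does not guarantee divergence, so spurious proximity between non-adjacent segments grows with branching and handicaps methods unequally. Raw accuracy curves would confound this with complexity.

Our overlap index will be the proportion of nearest-neighbour edges spanning branches that lack a common branchpoint. Because it is unvalidated, we will verify it visually. Computing it in normalized expression and in all embeddings, at several dimensionalities, will distinguish simulation faults from projection faults.

We will plot the index by level, and accuracy by index within levels. The primary analysis will include only levels with little overlap. The remaining levels will be reported separately. The entire procedure will be replicated in PROSSTT, also at 120 cells per branch.

Outcomes will be normalized mutual information for branch assignment and gamma for ordering along the longest true trajectory. Gamma equals (C − D)/(C + D), for C concordant and D discordant pairs.

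A recommendation will require an advantage on well-separated trees from both sources.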